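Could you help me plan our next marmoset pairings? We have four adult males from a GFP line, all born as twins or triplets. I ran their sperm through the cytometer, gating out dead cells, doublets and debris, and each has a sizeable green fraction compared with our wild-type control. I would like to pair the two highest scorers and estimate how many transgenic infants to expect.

A marmoset with a transgenic littermate can have fluorescent sperm without having inherited the transgene, however carefully you gate. Evidence on how often is thin, so check all four by DNA before pairing. Run transgene PCR, with controls, on sperm and skin fibroblasts. Because littermates share blood stem cells, first deplete blood-derived cells by freezing, thawing and reculturing the fibroblasts for at least five days. Pair males positive in both samples, regardless of their flow scores. With one inherited insertion, expect about half their infants to be carriers. From double negatives, expect none.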